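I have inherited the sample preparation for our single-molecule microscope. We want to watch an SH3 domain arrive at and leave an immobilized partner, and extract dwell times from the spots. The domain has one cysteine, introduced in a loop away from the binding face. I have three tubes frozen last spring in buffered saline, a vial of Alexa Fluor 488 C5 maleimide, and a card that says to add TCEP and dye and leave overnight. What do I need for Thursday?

I need each spot to be one domain with one dye on that loop, and the card cannot guarantee it. Without reductant, the cysteines may have paired into disulfide dimers, and TCEP sometimes fails to open them. Overnight, maleimide would then react slowly with lysines and the amino terminus. I could record convincing binding events from the wrong molecules.

My first and most important job is therefore a nonreducing SDS-PAGE gel of untreated and reduced aliquots. I will start with 10 mM DTT for 30 minutes at room temperature and look for loss of any band at twice the monomer mass. If it persists, I will vary concentration and time. The evidence for TCEP resistance is narrow, coming from full-length cytochrome b5, so TCEP gets its own lane and is acceptable if it works.

Next I will reduce the batch under whichever conditions give essentially all monomer. DTT consumes maleimide, so I must desalt thoroughly, then label at once before the thiols reoxidize. I will use a fivefold molar excess of dye for two hours at room temperature near pH 7.4 and remove the free dye. The cysteine-free domain, treated alongside, should stay nearly unlabeled.

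Dye concentration is absorbance at 493 nm divided by 72,000 M⁻¹ cm⁻¹ and by the path length in centimeters. I want about one dye per protein. A low ratio sends me back to reduction and desalting, because more dye or time would encourage amine labeling. A fluorescent dimer that DTT splits would mean the dye is somewhere other than the cysteine.

Finally, since intact mass only counts dyes, I will submit a tryptic digest for tandem mass spectrometry. The search must allow +698.099 Da and the hydrolyzed adduct, +716.110 Da, on cysteine, lysine and the amino terminus. Imaging can begin once only the cysteine shows dye.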